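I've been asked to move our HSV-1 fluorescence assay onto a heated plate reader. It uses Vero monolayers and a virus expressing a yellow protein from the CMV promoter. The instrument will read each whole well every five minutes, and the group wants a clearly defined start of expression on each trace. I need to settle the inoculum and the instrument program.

My default would be cold attachment at MOI 5 followed by 37°C, but that lines up entry and leaves expression straggling over three hours or more. The reader sums all the cells, so their separate starts become one long bend. Faster reads won't sharpen it. Some of the delay might originate inside the nucleus, or cells with fewer genomes might just take longer to become visible.

My main lever is heat. I'll attach for sixty minutes at 4°C, add warm medium and put the plate directly into a reader holding 39°C. That compresses onset while hardly shifting its midpoint. I'll also use MOI 20, although dose alone mostly trims the interval between the earliest cells and the median.

This combination works for CMV-driven reporters in Vero cells, which is what we have. Anyone wanting to extend it to native genes will need single-cell RNA evidence first. Since whole-well brightness can't tell me the remaining spread, I'll image a sister plate every ten minutes. I'm programming 39°C and reserving a column for mocks on the same schedule.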